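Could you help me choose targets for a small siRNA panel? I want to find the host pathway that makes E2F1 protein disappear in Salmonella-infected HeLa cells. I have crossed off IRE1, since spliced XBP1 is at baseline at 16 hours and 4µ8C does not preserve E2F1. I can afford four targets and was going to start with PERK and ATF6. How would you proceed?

IRE1 can signal through its kinase while producing no extra spliced XBP1. Splicing also requires the ligase RTCB, which infection can reduce, and 4µ8C leaves kinase signalling intact. Neither observation eliminates IRE1, so put it back on your panel.

1. Establish activation first. Harvest at 1, 4, 8 and 24 hours into buffer containing phosphatase inhibitors. Normalise phospho-Ser724 IRE1 to total IRE1, and divide by the corresponding mock value. A knockdown-verified signal rising beyond replicate noise counts as activation, whatever XBP1 does.
2. Track E2F1, RTCB, phospho/total JNK and splicing across that series.
3. Run two independent IRE1 siRNAs beside KIRA6 at 0.5 µM and 4µ8C at 25 µM, with non-targeting and vehicle controls. If knockdown and KIRA6 protect E2F1 but 4µ8C fails, pursue IRE1 kinase signalling. Don't trust KIRA6 by itself, as it also affects the RNase and other proteins.

This behaviour has not appeared in everyone's hands, so confirm it in your cells before spending the remaining budget.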